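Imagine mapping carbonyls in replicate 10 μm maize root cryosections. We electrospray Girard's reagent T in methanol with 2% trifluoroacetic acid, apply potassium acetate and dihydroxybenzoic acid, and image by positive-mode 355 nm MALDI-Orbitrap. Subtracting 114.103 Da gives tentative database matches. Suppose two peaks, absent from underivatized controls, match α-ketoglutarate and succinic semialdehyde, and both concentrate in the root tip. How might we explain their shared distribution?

A metabolic explanation is tempting, since α-ketoglutarate feeds glutamate and the GABA shunt, which produces succinic semialdehyde. However, α-ketoglutarate (C5H6O5) and succinic semialdehyde (C4H6O3) differ by exactly CO2. Their tagged ions, near m/z 260.124 and 216.134, need not represent independent metabolites.

Girard's reagent supplies a permanent charge, but also creates a hydrazone beside α-ketoglutarate's carboxyl group, an arrangement that can lose CO2. Trifluoroacetic acid promotes tagging without protecting against this, and dihydroxybenzoic acid transfers laser energy that can drive fragmentation. The product retains the tag and has exactly the formula of tagged succinic semialdehyde. Orbitrap resolution cannot separate them, and both would be absent from underivatized controls. Because free succinic semialdehyde is reactive, rapidly consumed and normally much scarcer than α-ketoglutarate, conversion of roughly a few percent could rival its true signal. The fragment would automatically follow its parent's distribution.

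Acidic methanol can also esterify carboxyl groups, and methyl pyruvate is another C4H6O3 isomer. Brief spraying makes this a secondary possibility, and it explains the shared pattern less directly. Potassium acetate alters adduct formation and suppression, but the tagged ions are already charged. Differences in ionization between dense tip cells and vacuolated tissue could affect both intensities, though they would not account for the exact CO2 spacing.

The likeliest explanation is therefore that tip-localized α-ketoglutarate, itself tentatively assigned, produces both peaks, with much of the apparent succinic semialdehyde arising by decarboxylation. The images do not establish GABA shunt activity. Uniformly carbon-13-labelled α-ketoglutarate should be applied to a section and processed identically. A product near m/z 220.148 would demonstrate conversion, and its ratio to the labelled parent would show how much of the native peak is explained. Any excess should be checked by LC-MS of dissected tips against authentic standards before being called succinic semialdehyde.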